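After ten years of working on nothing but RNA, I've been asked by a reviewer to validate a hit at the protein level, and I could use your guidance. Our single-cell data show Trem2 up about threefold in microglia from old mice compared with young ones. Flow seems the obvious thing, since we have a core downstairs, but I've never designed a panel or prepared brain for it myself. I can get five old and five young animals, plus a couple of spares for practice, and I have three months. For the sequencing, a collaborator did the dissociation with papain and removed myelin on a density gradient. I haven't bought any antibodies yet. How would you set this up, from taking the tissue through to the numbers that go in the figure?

Flow is right, but I would replace papain with cold mechanical dissociation, because TREM2 is readily shed and proteases can damage epitopes.

Perfuse with ice-cold PBS, dissect the region you sequenced, and Dounce gently in cold HBSS. Filter at 70 µm and remove myelin in 30% isotonic Percoll (about 700 g, 15 minutes, 4 °C, no brake). Block Fc receptors, then stain for 30 minutes on ice with a near-infrared viability dye, CD45 BV421, CD11b PE-Cy7 and a flow-validated TREM2 antibody on APC. Have the core check the panel before ordering.

The main trap is that old microglia are strongly autofluorescent, which can mimic your result. Give every animal its own control containing everything except anti-TREM2. Use the spares, ideally including an old mouse, for titration in month one, and check specificity on knockout cells if available.

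Process young and old together in balanced batches with fixed settings. Collect at least 10,000 live, single, CD11b-positive, CD45-intermediate cells per tube. Subtract each control's median fluorescence from its stained sample, plot one point per mouse, and compare with Welch's t-test. Show histograms and percent positive too, since a subset may drive the change.

Freeze one hemisphere from each mouse for a TREM2 ELISA as your fallback, because surface staining can be dim and need not rise threefold.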